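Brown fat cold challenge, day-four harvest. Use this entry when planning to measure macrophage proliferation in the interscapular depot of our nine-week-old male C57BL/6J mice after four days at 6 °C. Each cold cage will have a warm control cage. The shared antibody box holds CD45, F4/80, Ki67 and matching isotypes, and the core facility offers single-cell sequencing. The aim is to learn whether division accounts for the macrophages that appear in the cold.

1. Plan identity markers beyond F4/80. At this harvest, new macrophages accumulate, but dendritic cells hold most immune proliferation transcripts. Their monocyte-derived subset expresses Adgre1, the F4/80 gene, so the shared panel cannot show macrophage division.

2. Name the clusters by single-cell RNA sequencing before interpreting proliferation. Use Cd209a for monocyte-derived dendritic cells, high Irf8 and Naaa for type 1 dendritic cells, Folr2 and Mrc1 for resident macrophages, and Trem2 and Gpnmb for lipid-handling macrophages.

3. Overlay Adgre1, Birc5 and Mki67. Assign cycling by the latter two, because Adgre1 spans cell types.

4. For flow, try a CD64+ MerTK+ CD209a− macrophage subset and adjust this starting definition as needed. Compare its Ki67+ fraction with the whole F4/80+ gate in each sample. Much lower subset labelling means other cells inflate the total. Isotypes cannot reveal this, because such staining is real.

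5. Leave origin experiments until identity is settled, since monocytes generate both macrophages and dendritic cells.

6. Record F4/80-only counts and cycling as "F4/80+ myeloid cells". Enter "macrophage division" in the results only after identifying the cycling cells as macrophages.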